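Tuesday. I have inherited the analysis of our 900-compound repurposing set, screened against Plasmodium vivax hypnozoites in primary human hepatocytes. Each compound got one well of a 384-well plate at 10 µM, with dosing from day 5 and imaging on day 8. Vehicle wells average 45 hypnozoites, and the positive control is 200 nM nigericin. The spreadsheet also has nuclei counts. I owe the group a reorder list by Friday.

I could calculate 100 × (vehicle − test)/(vehicle − nigericin) and order everything nontoxic above 75%. That gives me only part of the list, though.

What would a well with 44 hypnozoites and a third of its nuclei gone mean? I am tempted to call it inactive, since poisoning the cells ought to remove parasites too. But injured parasites stay visible until cleared, and sick hepatocytes apparently clear them poorly. That same compound might empty the well at 1 µM.

So I will also reorder everything with around 20% nuclei loss or worse, applying no inhibition cutoff. Those get 1 and 0.1 µM first. I expect mostly nonselective compounds, and I cannot predict how many I will rescue.

Candidates from both routes then get twelve threefold steps from 50 µM, in duplicate, with fresh nuclei counts. I will record the dose costing 20% of nuclei and fit without the toxic, rebounding points, leaving them on the graph. I will believe only repeatable inhibition in wells with an intact monolayer.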